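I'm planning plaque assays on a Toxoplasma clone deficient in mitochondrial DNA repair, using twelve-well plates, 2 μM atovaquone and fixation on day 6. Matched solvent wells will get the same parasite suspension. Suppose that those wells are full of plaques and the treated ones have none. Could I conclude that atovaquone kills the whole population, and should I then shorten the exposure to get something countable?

Most people would suspect a dead inoculum, but plaques in your solvent wells would exclude that.

What remains is a single inspection of something handicapped, at a time suited to its unhindered counterpart. A process that is merely running late then reads as absent. In prion-infected brain slices, for instance, a schedule taken from fast-degenerating tissue ends weeks before normal tissue loses neurons, so the coming damage goes unseen.

For you, the late event would be plaque formation. You could conclude only that no plaques formed by day 6, and claiming complete killing might conceal substantial tolerance.

Such mutants can survive under atovaquone and still need well over a week to plaque, so answer empty wells with longer incubation. A pulse would test recovery after washout instead. Add drug after 4–5 hours of invasion and leave it there. Check spare wells for healthy vacuoles on days 5 and 7, fix separate solvent plates on day 6, and fix treated plates around day 12, adjusting to your clone's progress.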